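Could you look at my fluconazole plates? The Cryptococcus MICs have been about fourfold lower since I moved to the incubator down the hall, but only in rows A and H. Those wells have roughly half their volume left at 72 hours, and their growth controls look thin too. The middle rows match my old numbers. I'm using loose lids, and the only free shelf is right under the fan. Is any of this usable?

This looks like evaporation from the outer rows, driven by the fan and loose lids. Losing half the volume doubles the drug concentration and concentrates the medium, while thin growth makes the endpoint read lower still.

The middle rows are usable if their volumes, growth controls and QC strain are acceptable. Check columns 1 and 12 too, since they are also edges and often hold the controls. Repeat everything from A and H, because no correction factor will rescue those values.

Next time, put the plates in a lidded plastic box with wet paper towels, raised off the towels and stacked no more than three or four high. Leave the lid unlatched for some air exchange, and fill the incubator's water pan if it has one. If you can spare the wells, fill the perimeter with 200 µL of sterile water. A loosely folded plastic bag with a damp towel also works, but avoid airtight film, since Cryptococcus grows poorly when short of oxygen.

To confirm the fix, run one familiar isolate in rows A, D and H at 35°C for 72 hours. Volumes should look equal and MICs should agree within one dilution. If the edges still read low at full volume, check the shelf temperature with an independent thermometer, and use only the inner wells or move incubators.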